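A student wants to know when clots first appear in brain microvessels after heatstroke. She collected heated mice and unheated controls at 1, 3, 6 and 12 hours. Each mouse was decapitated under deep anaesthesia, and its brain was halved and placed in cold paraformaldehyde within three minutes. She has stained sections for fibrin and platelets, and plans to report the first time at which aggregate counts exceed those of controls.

**1. Compare heated mice with their controls at each time, as she plans. How should she score them?**

She should set thresholds on the control brains, count discrete aggregates confirmed by fibrin or platelet staining, and calculate one value per mouse. Controls with the same delay to fixation account for retained plasma and clotting after death.

**2. When do sections give too late a date, and does that apply here?**

The risk arises when vessels are flushed before fixation. Early coagula drift or attach loosely, so perfusion probably removes them and leaves only firmly lodged material. Her brains went straight into fixative with the blood still inside. Nothing was flushed out, so she needs no additional group and can analyse the slides she has.

**3. What can she conclude?**

She can report the first time with an excess over controls as the first detectable clotting in her sections. If the one-hour brains are already positive, clotting began by then, and she would have to sample earlier to narrow the date.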